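When diploid mouse parthenotes are split at the 2-cell stage and the blastomeres are grown singly, they form blastocysts erratically in home-made KSOM with amino acids, known as KSOM(aa). Yield is too poor for comparing lineages between sisters. Yet intact parthenotes and split fertilized embryos both form blastocysts well in that medium, so borrowing either group's rate grossly overestimates your yield. Healthy controls do not validate a medium for split parthenotes. Nor does early survival, since both blastomeres survive nearly every split.

The cause is unknown. The fault could lie in the KSOM(aa) formulation, or in a marginal home-made preparation that harms only the most fragile embryos.

Start with a commercial single-step human IVF medium. SAGE 1-Step, G-TL, Global, CSC and GM501 all support substantial blastocyst formation from split parthenotes, and none is established as best. A workable routine is to split within 5 hours of first cleavage, a window taken from fertilized embryos. Culture each zona-free blastomere in 75 µL in a round-bottomed 96-well plate, without oil or medium changes, for 72 hours at 37°C under 6% CO₂ in air.

Before fixing the sample size, divide pairs from one activation batch between your usual medium and a commercial one, keeping sisters in the same medium and growing intact parthenotes alongside. Count pairs giving two, one or no blastocysts. If only the split parthenotes fail in both media, examine splitting and single-blastomere culture first. If the intact controls fail too, examine what they share, such as oocytes, activation and incubation.

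Do not judge the medium by imbalance between sisters. In fertilized twins, expect one sister to have about twice the other's epiblast cells, with trophectoderm nearly equal, even in commercial media. Parthenogenetic twins look similar, on much less evidence.

The failure holds for B6C3F1 oocytes activated with strontium chloride and latrunculin B and cultured at atmospheric oxygen. Whether it extends to commercial KSOM(aa), low oxygen or other strains is not established, so run the comparison if you use any of these too. KSOM(aa) remains adequate for obtaining blastocysts from intact parthenotes or split fertilized embryos, although the latter have fewer cells than in the commercial media.

Keep your usual medium only if split parthenotes do as well in it as in the commercial one, and otherwise switch. Then budget oocytes from your own yield of complete blastocyst pairs, allowing for losses at activation, splitting and imaging.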